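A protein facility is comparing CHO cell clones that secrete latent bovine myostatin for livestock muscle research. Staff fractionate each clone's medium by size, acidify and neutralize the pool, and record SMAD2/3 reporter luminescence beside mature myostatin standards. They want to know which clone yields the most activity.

Each pool contributes myostatin activity M and possibly acid-activated host activity H. Both can be silent beforehand and both dilute, so direct interpolation ranks clones by M + H.

Adding 100 nM GASP1 selectively removes M, provided it silences comparable standard. Therefore, interpolate non-saturating readings first, then calculate M = (unblocked − blocked) × dilution factor. Check additivity through agreement across dilutions.

H may or may not matter in CHO medium, so compare the resistant activity with identically processed, acidified empty-vector medium. Confirm M independently by activating with the tolloid protease TLL2, expressed in the reporter cells.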